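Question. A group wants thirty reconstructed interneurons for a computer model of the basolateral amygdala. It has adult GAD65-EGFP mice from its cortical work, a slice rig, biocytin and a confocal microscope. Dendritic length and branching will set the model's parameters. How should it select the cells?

Model answer. The tempting shortcut is to let one marker, proven elsewhere, define the sample. In a different tissue or state, other cell types may express it and be measured too. Thus a neuronal tubulin stain can exaggerate axon growth from injured retina, because some migrating glia also stain.

Selecting on EGFP alone could likewise give the model's interneurons another class's dendrites. Although the evidence is limited, principal neurons appear to make up about a third of this line's green cells in the basolateral amygdala.

The group should measure that share by CaMKII staining in several mice, and provisionally fill about 45 green cells. It should set aside densely spiny, CaMKII-positive cells and any unresolved ones, without rejecting cells for size alone. Only those with sparsely spiny dendrites and VGAT-positive boutons should enter the model.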